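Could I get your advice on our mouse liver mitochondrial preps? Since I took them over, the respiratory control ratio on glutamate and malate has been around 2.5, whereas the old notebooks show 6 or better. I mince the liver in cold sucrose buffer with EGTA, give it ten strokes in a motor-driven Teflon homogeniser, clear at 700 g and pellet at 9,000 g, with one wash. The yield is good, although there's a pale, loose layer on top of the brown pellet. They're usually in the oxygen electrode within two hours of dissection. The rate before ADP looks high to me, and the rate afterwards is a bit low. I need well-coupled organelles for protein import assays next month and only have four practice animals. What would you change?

I'd homogenise more gently and discard that pale layer, which contains broken mitochondria and microsomes. Damaged inner membranes and ATPase activity raise the resting rate, while cytochrome c loss lowers the ADP rate, so rough handling explains both.

Rinse the mince until the buffer is clear, then use three or four slow strokes at about 500 rpm with a loose pestle, in ten volumes of buffer on ice. Avoid pulling a vacuum on the upstroke. Keep the 700 g spin, pellet at 7,000 g for ten minutes, swirl off the pale layer with a little buffer and wash twice. Expect a lower yield. Resuspend with a cut tip and keep the stock at 40 mg/ml or more, since dilute mitochondria deteriorate faster.

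The next suspect is uncoupling by fatty acids. Add 0.5% fatty acid free BSA to the isolation buffer and 0.1% to the respiration medium, and wipe fat from the tube walls. Remove the gallbladder intact, use glassware that never sees detergent, check that the buffer is pH 7.4 when cold, and aim to measure within an hour.

Split the first liver between your current and the gentler method, and assay both with and without BSA. Improvement with BSA implicates fatty acids, while a rise of more than about 15% on adding 10 µM cytochrome c during ADP respiration indicates outer membrane damage. If both preps remain poor, make fresh buffers and ADP, and wash the chamber with ethanol and then water to remove residual uncouplers or inhibitors. Use the second mouse to refine things and the last two to confirm ratios of at least 5. A Percoll gradient is the fallback.

Try a pilot import with those last preps, using a standard precursor such as Su9-DHFR and an uncoupled control. Use the mitochondria fresh, and leave BSA out of the final wash so that it doesn't inflate your protein measurement.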